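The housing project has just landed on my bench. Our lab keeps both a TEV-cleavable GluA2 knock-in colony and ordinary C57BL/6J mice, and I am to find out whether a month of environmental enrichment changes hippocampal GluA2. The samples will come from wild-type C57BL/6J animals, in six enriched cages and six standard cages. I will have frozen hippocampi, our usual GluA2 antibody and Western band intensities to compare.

GluA2 blots make me think of the trouble with the knock-in, where the attached tag gives a weak, smeared signal and has to be cut off before abundance can be compared with wild type. That requires a tagged receptor in some of the lanes. Every animal in this project is wild type, so both groups have the same native GluA2 and there is nothing for TEV to remove.

I can therefore lyse straight into our normal SDS buffer. I'll code the tubes so that I am blind to housing, assay protein and find the linear loading range with a pooled sample. Enriched and standard samples will be interleaved on each gel, with the pool included to link the membranes.

For each lane, I'll subtract background and normalize GluA2 to total protein. Since housing is assigned by cage, I'll average cage mates and compare the six values in each group. I will run the standard Western and interpret the enriched/standard ratio, with its confidence interval, as the change in GluA2 abundance.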